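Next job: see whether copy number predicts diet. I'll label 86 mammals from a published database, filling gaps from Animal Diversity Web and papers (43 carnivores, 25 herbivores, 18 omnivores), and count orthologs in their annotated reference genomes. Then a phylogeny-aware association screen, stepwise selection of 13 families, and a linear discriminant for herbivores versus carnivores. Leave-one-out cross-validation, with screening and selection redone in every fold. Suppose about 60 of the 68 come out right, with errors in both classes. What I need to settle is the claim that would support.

The obvious reading is that copy number predicts herbivory versus carnivory. Sixty of 68 is 88%, with a rough interval of 78–94%, against 63% for always guessing carnivore. Screening and selection are redone in each fold, so the held-out species never helps choose its own predictors.

Could the result depend on whose diet labels I use? Sources do disagree, but mostly over where omnivory begins, and hardly ever over whether an animal is a herbivore or a carnivore. Another source would therefore move a few borderline species into or out of the 68. My margin over guessing is 17 species, and a few such changes won't erase it. Labels assigned without reference to copy number are also more likely to blur a signal than create one.

The reading holds. Copy number distinguishes herbivores from carnivores with about 88% cross-validated accuracy among mammals from lineages like those sampled, and that predictive claim is the one to make.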